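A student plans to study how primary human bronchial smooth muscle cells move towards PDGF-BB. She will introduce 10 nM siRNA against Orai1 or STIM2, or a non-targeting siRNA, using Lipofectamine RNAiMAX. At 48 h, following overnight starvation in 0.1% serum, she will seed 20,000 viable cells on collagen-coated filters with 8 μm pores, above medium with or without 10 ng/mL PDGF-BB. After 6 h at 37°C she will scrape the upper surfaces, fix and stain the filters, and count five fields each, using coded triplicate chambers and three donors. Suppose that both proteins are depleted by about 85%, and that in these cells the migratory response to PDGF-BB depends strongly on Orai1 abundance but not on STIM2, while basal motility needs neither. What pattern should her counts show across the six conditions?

Without PDGF-BB, all three siRNA groups should give similarly low counts. With PDGF-BB, counts should rise markedly and about equally for non-targeting and STIM2 siRNA, while Orai1-depleted cells should rise much less, staying nearer baseline.

The response depends strongly on Orai1 abundance, so 85% depletion should remove much of it, although the remaining protein may support a small increase. STIM2 is dispensable for this response, and neither protein is needed for basal movement. Transfection itself could stress the cells, but 10 nM siRNA is a modest dose, and every group receives the same treatment and is seeded at equal viable numbers. Any such stress would be shared, leaving the pattern intact.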